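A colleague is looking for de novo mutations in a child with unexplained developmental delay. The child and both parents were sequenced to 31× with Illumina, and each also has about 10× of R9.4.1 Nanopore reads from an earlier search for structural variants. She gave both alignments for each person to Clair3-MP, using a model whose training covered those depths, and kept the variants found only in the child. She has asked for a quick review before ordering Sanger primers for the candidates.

The primers should wait until the trio has been recalled from Illumina alone. Using every read seems thorough, but at these depths it can roughly triple calling errors, even with matching training. Thin Nanopore coverage brings weak candidates and conflicting indel alleles in homopolymers and short tandem repeats, which muddy good Illumina evidence. A false call in the child, or a missed call in a parent, can then look like a new mutation.

She should run Clair3 on each Illumina alignment, repeat the inheritance filter, and design primers from that list. Merging the reads would make sense below about 15× Illumina. With Nanopore near 30×, it could also help with SNPs and duplicated genes, although Illumina alone would remain preferable for genome-wide indels.

Laboratories report mixed results, so she should confirm the choice on a truth sample excluded from training and downsampled to her depths. After calling each platform separately and both together, she should score SNPs and indels separately. Joint calls are justified only where (1 − joint F1)/(1 − best single-platform F1) is below one.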